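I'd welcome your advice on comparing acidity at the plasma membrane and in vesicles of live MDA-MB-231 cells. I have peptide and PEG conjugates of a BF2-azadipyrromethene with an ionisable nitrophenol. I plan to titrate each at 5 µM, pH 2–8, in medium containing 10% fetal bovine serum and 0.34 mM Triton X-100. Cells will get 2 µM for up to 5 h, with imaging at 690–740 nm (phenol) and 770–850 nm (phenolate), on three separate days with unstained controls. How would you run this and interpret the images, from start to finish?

I start with what a solution titration assumes, namely that the dye behaves similarly in the cuvette and the cell. This fluorophore is hydrophobic, so plain buffer would invite aggregation. Serum and Triton, here slightly above its nominal critical micelle concentration, provide a reasonable stand-in for protein and membrane binding. They don't reproduce a bilayer's charge, so I would allow for an apparent pKa shift of perhaps several tenths of a unit.

Could polarity or viscosity imitate acidity? They can alter brightness and move the bands modestly, but ionisation moves emission between widely separated windows. The cell surface faces medium near pH 7.4, while late endosomes and lysosomes are around 4.5 to 5.5. That can change the phenolate:phenol ratio a hundredfold or more, which ordinary solvent effects are unlikely to mimic. They matter mainly for exact pH values.

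I would titrate each conjugate separately, measuring the actual pH, checking reversibility and fitting its pKa. The acidic and alkaline endpoints, imaged on the microscope, would give crosstalk and relative brightness. I would then image cells in Triton-free medium at 37 °C with controlled CO2, at roughly 0.5, 2 and 5 hours, using fixed, unsaturated settings. After subtracting autofluorescence and local background, I would calculate ratios in separate membrane and vesicle masks and summarize by day. Bafilomycin should shift vesicles towards phenolate, and ionophore pH clamping would support absolute values.

I expect a phenolate-dominated cell outline early, followed by puncta with increasing phenol emission, probably more slowly for the PEG conjugate. I would read that as vesicles being more acidic than the cell surface. Vesicles near the pKa will appear in both channels, while membrane ratios on the alkaline plateau give only a lower limit on pH.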